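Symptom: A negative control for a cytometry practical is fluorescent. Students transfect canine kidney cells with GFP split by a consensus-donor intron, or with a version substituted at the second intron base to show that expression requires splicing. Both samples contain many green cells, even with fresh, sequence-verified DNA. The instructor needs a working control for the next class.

Mutate the first intron base as well. Although both donor bases are called invariant, changing just one between consensus flanks generally leaves a transfected reporter on, probably because U1 still pairs and plasmid copies are plentiful. Silencing takes two hits, either both donor bases or one plus a flank.

Before class, run the double mutant beside the parent with a transfection marker and identical gates. Accept it if its green signal matches marker-only cells. The rule comes from one intron in human and mouse cells, so canine cells need this check.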